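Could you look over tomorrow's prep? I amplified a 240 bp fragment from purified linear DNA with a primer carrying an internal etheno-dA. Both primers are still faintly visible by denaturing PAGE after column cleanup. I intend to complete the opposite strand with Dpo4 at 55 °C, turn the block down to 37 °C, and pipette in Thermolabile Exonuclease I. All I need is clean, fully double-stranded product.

Make one change: put the reaction through a column as soon as it leaves 55 °C. On cooling, your remaining primers can pair briefly, and Dpo4 can extend them into dimers before the exonuclease destroys them. Those duplexes resist digestion. The column takes away polymerase and dNTPs, so any primers that get through stay digestible. Bring the eluate to 1X ThermoPol buffer, then digest. Reserve direct addition for PCRs with no detectable primer left. How much dimer forms has not been quantified, so inspect a gel afterward for new short bands.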